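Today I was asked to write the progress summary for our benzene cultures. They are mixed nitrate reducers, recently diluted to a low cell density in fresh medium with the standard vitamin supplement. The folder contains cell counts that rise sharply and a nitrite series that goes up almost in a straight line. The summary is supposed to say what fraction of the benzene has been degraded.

Most people would divide nitrite by 15, or by 10 to allow for growth. Here, that could make untouched benzene look substantially degraded. After heavy dilution, nondegraders can reduce nitrate first, possibly using the vitamins, whereas benzene consumption tends to arrive as nitrite accumulation slows. My straight line therefore suggests it has hardly begun.

I will write that the cultures reduce nitrate but have probably consumed little or no benzene. Before quoting a fraction, I need gas chromatography against uninoculated bottles, plus benzene-free cultures to check where the nitrite comes from.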